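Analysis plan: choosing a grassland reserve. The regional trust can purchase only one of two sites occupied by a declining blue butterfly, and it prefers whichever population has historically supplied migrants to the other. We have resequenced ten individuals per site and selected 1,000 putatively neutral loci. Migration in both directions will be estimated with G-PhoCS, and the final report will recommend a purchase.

We will compare at least three independently seeded chains before designating a source, calculating Nm = M × θ(recipient)/4 from each chain's mutation-scaled estimates. Above approximately 1, donor and recipient can swap between runs, probably because near-panmixia leaves little directional information. One run could therefore select a site by chance. If either rate exceeds that level, we will report high exchange of undetermined size and direction, and base the purchase on habitat and demography. Direction will count only if chains agree and matched simulations recover one-way flow without making symmetric flow appear unequal.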